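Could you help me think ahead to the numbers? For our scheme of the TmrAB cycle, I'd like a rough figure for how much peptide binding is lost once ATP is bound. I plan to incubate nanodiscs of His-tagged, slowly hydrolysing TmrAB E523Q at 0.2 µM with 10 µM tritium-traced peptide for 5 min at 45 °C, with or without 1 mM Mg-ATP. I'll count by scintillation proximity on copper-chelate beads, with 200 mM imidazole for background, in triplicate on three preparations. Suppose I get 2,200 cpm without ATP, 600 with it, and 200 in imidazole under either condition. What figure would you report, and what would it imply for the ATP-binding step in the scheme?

I'd report about 80% loss of peptide binding, which implies that ATP binding itself switches TmrAB out of its peptide-accepting state. Subtracting background leaves 2,000 cpm without ATP and 400 with it, so a fifth remains.

Could that be peculiar to E523Q? The substitution replaces the catalytic glutamate in a nucleotide-binding domain, far from the peptide cavity, and mainly prolongs the ATP-bound state that the normal protein passes through. A modest change in ATP affinity would matter little at 1 mM, and any change in baseline peptide affinity is present in both samples. Your 2,000 specific counts also show that the mutant binds peptide. I'm comfortable using it for this step.

In the scheme, I'd draw ATP binding as closing the nucleotide-binding domains and converting the inward-facing transporter to an outward-facing form that releases peptide, ahead of hydrolysis. Label the figure as roughly 80% less peptide bound at 10 µM, measured with E523Q, and give the spread across your three preparations.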